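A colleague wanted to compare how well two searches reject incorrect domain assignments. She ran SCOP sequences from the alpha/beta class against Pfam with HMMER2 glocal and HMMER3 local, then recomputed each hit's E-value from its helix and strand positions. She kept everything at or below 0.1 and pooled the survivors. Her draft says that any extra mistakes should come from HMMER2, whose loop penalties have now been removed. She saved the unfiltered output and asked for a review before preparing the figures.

After fold-critical rescoring, reported wrong-superfamily hits tend to have smaller E-values under HMMER3 local than under HMMER2 glocal. The draft's expectation is therefore probably backwards. A cutoff of 0.1 is loose for both, and matching their rates usually takes a HMMER3 cutoff about 100 to 1,000 times stricter. The cause is unsettled, although HMMER3's prefiltering probably selects fragments that already score well.

I recommend returning to the unfiltered output.

1. Keep the helix and strand masks, provided they come from DSSP. For models without structures, combine conservation, predicted secondary structure, complexity and globularity, each weighted by its best true-positive minus false-positive rate on solved structures. Exclude models with empty masks.
2. List every model belonging to each superfamily, as there are usually several. Label hits outside that list as negatives, and reserve some superfamilies for testing.
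3. Sum masked and remaining positions separately, deriving both E-values from the model's calibration and the database size.
4. Make the essential correction by plotting, for each program, FPR(t) = reported negatives with fold-critical E ≤ t / all reported negatives. Take each cutoff from its own curve at the same target rate. Treat the fold-critical to remnant E-value ratio likewise.
5. Replace the pooling. Before applying cutoffs, match same-model hits with at least 90% overlap, and score them by the two-program mean of (1 − FPR) × model coverage. An absent hit contributes zero.
6. Measure sensitivity and errors on the reserved superfamilies, and examine the strongest negatives for shared structure.

The figures should show counts beside rates, because HMMER2 can report so many more negatives that more pass despite a lower percentage. These rates neither rank overall accuracy nor give the fraction of accepted hits that are wrong. The size of the gap has not been widely tested, so she should remeasure it after changing versions, libraries, filters or reporting thresholds.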